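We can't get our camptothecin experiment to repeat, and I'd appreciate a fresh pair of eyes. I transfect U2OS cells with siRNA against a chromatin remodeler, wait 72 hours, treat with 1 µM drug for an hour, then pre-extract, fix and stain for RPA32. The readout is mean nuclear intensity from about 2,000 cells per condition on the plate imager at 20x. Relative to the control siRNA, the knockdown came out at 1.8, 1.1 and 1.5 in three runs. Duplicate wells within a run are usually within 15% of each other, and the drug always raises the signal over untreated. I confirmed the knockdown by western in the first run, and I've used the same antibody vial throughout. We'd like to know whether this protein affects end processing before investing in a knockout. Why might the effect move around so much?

My best bet is a varying S-phase fraction. Camptothecin triggers resection mainly in replicating cells, so a population mean mixes how many cells respond with how strongly they do. Your tight duplicates point to differences between runs, in this order.

1. Confluence and 72 hours of knockdown can both shift the cell cycle. Seed to reach about 60% confluence at treatment, add 10 µM EdU 20 minutes before the drug, and score RPA only in EdU-positive nuclei.
2. Knockdown may vary, and your only verified run gave the largest effect. Blot a parallel well every time, and add a second siRNA to check specificity.
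3. Pre-extraction may vary, changing soluble RPA carryover and cell loss. Time it exactly, for example five minutes on ice in CSK with 0.5% Triton, with conditions in neighbouring wells.

First, reanalyse your existing images by plotting background-subtracted RPA against integrated DAPI for each cell. If the positive fraction moves while intensity among positives holds steady, the cell cycle is probably responsible.

Then do three EdU-gated runs with siCtIP as a control for reduced resection. If both siRNAs give a consistent increase, confirm it by native BrdU staining after irradiation, since the remodeler might alter how much damage camptothecin causes. Agreement there would justify the knockout.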